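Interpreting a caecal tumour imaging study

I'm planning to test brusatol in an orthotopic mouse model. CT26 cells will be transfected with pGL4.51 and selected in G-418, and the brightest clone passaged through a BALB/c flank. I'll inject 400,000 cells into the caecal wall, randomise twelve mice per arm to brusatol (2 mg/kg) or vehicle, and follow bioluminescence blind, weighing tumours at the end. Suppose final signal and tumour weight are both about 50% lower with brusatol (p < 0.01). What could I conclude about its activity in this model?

Bioluminescence reports active luciferase supplied with luciferin, ATP and oxygen, and attenuated by overlying tissue. Brusatol inhibits protein synthesis, and luciferase turns over within hours, so recent dosing could dim each cell without killing it. Caecal position and perfusion add further variation. If brusatol had no effect on growth, however, these mechanisms would give less light from tumours of unchanged weight. Weight is independent of the reporter and falls by the same proportion, leaving little for dimming to explain.

Weight itself includes fluid, stroma and necrotic tissue, but halving it through these alone would require a large change in composition, coinciding with an equal loss of light. Fewer tumour cells is much the simpler explanation. General toxicity could also slow growth, although an effect this large would probably require obvious wasting, which routine body weights would reveal.

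The supported conclusion is that brusatol at 2 mg/kg has antitumour activity in this orthotopic model, roughly halving final tumour burden relative to vehicle. This applies to the selected luciferase-expressing CT26 clone. It does not demonstrate regression or show that Nrf2 inhibition, as opposed to broader inhibition of translation, is responsible.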